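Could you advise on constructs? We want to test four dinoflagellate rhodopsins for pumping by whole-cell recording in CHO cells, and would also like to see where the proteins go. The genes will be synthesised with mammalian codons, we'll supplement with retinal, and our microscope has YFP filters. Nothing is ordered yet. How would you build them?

Algal codon usage is the usual fear, but your synthesis takes care of it.

Seeing the proteins will mean attaching something, and a label beside a working surface can interfere with it. A dye on the protein-binding end of a Cas13 guide RNA can stop it marking its target, probably by spoiling folding or recognition, while remaining perfectly fluorescent. Your equivalent would be a visible but silent rhodopsin, wrongly listed as a non-pump.

In oocytes, direct C-terminal eYFP or even an epitope can abolish photocurrent. With evidence from essentially one protein, I can only suspect the same in CHO cells. Order each gene in two forms. Keep one untagged, with a separate transfection marker. As that may travel poorly to the surface, build the other in this order: rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten residues of Coccomyxa rhodopsin, your candidate without any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. Record both beside a known pump before calling anything negative.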